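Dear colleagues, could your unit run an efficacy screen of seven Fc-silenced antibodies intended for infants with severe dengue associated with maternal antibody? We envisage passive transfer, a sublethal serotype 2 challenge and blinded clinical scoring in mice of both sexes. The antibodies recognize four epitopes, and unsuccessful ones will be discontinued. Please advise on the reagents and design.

We can. One reagent, the transferred antibody, has to represent what the treatment will be up against in patients. If a therapy acts partly by displacing something, substituting a different something may move the pass mark without anyone noticing.

Your infants carry human IgG, whereas the customary serum comes from mice, which make a different mixture of specificities. Probably for that reason, mouse serum can defeat candidates that protect against human serum, and you would discontinue them needlessly. The survival evidence is slight, and human serum may simply be easier, but it is closer to your indication.

We therefore recommend basing discontinuation on sera from two or more human donors, each convalescent from primary serotype 1, 3 or 4 infection. First we will measure how well your antibodies suppress each serum's peak enhancement in K562 cells, since this tracks protection across epitopes better than avidity or neutralization.

Each serum then needs a dose pilot, as a human serum may take around 200 µL where mouse serum takes 25 µL. We will give serum the day before challenge and treatment the day after, testing all seven against each donor, with nonbinding and protective antibody controls and a nonimmune human serum group.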